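Read hastily, a long-read report listing one deletion in a recessive gene says "carrier". Yet a larger deletion on the other copy may have failed the software's default depth filter, possibly through uneven coverage. Relaxing the filter and inspecting the reads can bring it back.

Scoring mammary progenitors by visible organoids has a related flaw. Those that make very small clones are recorded as absent, although their wells produce colonies when replated. Either way, a fixed bar excludes real but unusual cases.

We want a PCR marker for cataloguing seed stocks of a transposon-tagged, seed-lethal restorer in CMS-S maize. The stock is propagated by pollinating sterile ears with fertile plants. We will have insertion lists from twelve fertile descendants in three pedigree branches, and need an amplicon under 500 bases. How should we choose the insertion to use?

Choosing means setting a pass mark, and a perfect score seems natural. But a mark that true cases can miss removes them unexamined. The causal insertion could go the way of the filtered deletion, leaving a poorer marker or none. Here, however, closer inspection may only confirm the absence.

Each pollination selects for new restorers, which arise at many loci, so a fertile descendant can really lack ours and pass its own restorer on.

1. Start with insertions present in ten or more plants.
2. Also keep those missing throughout one branch, counting that as one possible event.
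3. Verify absences by PCR, and cross noncarriers to a known CMS-S heterozygote.
4. If about half the kernels are defective, count that against the marker. If they are normal, keep the marker and catalogue that lineage as a different restorer.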